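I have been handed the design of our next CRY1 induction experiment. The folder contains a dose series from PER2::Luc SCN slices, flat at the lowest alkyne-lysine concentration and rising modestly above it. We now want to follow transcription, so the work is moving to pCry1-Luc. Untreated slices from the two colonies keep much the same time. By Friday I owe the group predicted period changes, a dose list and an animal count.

A quick copy of the old curve would set my predictions too low and discard a dose that probably works. It could also leave me short of readable rhythms at the top.

First I need to ask what each reporter does to the clock. The old one replaces PER2 with a fusion, and PER2 binds the very protein I am inducing. The new one leaves PER2 alone. Agreement at rest says little about how either handles extra CRY1. I should move my best guess upward, as well as widening its range.

Next come the predictions. Between 1 and 10 mM, I will pencil in an extra 0.7–1 h. Toward the upper end that amounts to as much as twice the old response. At the bottom it turns nothing into most of an hour, which simple scaling would miss. The lowest dose stays.

For the count, I will shade that low-dose effect down to 0.6 h. Two contrasts with vehicle at 80% power take about 19 × (SD/effect)² + 1 slices each. If the SD is 0.5 h, that is 15 per group, but at 0.8 h it is 35. I clearly need a local SD.

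I also expect heavier damping, possibly because CRY1 represses the reporter's promoter directly. I will raise the 10 mM group by a quarter, from 15 to 19, retain a middle dose, and account for every slice I cannot fit.

To believe the outcome, I will want slowing that continues for several cycles, goes away on washout and is matched by calcium rhythms in those slices. Mere reporting lag could change phase, but never the steady period.

Finally, I must tell the group that the offset rests on little evidence and that the fusion has not been shown to cause it. My first request will be a side-by-side pilot of both colonies with one virus preparation.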